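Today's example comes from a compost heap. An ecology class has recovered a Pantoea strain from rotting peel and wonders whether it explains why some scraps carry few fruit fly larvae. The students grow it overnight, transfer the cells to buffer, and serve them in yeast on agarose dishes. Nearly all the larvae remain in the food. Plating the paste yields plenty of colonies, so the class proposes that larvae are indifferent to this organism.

A count of departing larvae comes from two events: bacteria produce a cue, and animals react to it. Staying could reflect a failure of either. Colonies only tell you that the cells were alive.

We know that Erwinia carotovora Ecc15 from an overnight culture repels larvae when its yeast patch lies on nutrient agar, yet fails on agarose. Apparently the cells must resume metabolism, and the paste alone cannot get them going. The class's dishes would thus have missed even a known repellent.

Have them prepare Pantoea and Ecc15 separately, each as 100 µL of OD600 200 suspension in 0.5 g of yeast. They should rest 100 µL patches for 30 minutes on LB agar, with agarose alongside. Each replicate plate then receives forty or more rinsed second instars. Follow the fraction off food in darkness for 2.5 hours and beyond. On LB, also include clean yeast and matched doses of heat-killed cells and harmless E. coli.

Pantoea may still do nothing, as some species cause no quick escape even on LB. If Ecc15 works, the class can report that negative for the conditions tested.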